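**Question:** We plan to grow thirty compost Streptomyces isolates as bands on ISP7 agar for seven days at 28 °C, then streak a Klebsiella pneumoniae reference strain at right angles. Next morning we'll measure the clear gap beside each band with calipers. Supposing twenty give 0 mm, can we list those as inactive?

**Best answer:** Your score admits an isolate only if its activity takes the usual form. Any such requirement turns unusual positives into negatives. HIV researchers meet this when they demand 50% inhibition from an antibody: one that levels off lower is recorded as doing nothing to strains that it really does inhibit.

Your requirement is that clearing begin at the producer. But on ISP7, Klebsiella sometimes grows right beside Streptomyces while thinning or vanishing farther out. Reports are few and the cause is unknown. Such an isolate scores zero, so your twenty could include active producers.

A 0 mm gap alone doesn't establish inactivity. Swab a 0.5 McFarland suspension evenly, making streaks as long as the plate allows. Do the same on producer-free ISP7 of the same age, where growth must be uniform from end to end. Compare each entire streak with its control, and record where thin or bare stretches start and stop. Repeat any distant inhibition with fresh inoculum, and write "inactive under these conditions" only when the whole streak matches the control.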